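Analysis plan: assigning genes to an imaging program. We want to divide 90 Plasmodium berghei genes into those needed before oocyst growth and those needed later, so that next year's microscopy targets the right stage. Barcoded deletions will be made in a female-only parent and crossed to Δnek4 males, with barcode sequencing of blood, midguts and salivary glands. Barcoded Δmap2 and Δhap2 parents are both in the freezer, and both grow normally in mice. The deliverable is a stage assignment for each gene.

Stage assignments depend first on a parent that adds no defect of its own after fertilization. Normal growth in mice does not show this. The Δmap2 barcode tends to hold at 50% in blood, then become lower and highly variable in oocysts and sporozoites. Sporozoite development is the suspected cause, and is also a process we intend to score. We will therefore use Δhap2. Because support for this preference is limited, we will verify it locally.

1. We will take a pilot cross all the way to glands before scaling up. Blood will be sampled from day 5 after transfection, once selection has removed parasites without a target barcode, and at feeding. Midguts will follow about 12 days after feeding, and glands at 21 days.
2. For every replicate and stage, we will compute B/(B + T), where B is background reads and T is summed target reads. Exactly one barcode of each kind per mutant predicts 0.5. A decline in mosquitoes, or scatter well beyond that in blood, will require a different parent.
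3. The screen will use three pools of 30, each with four replicates of about 50 mosquitoes, to allow for a bottleneck near 20 oocysts per insect. We will minimize mouse passages and leave mutants starting below about 1% unassigned.
4. Target frequencies will use T as the denominator and be compared with the corresponding feed. This prevents inflation from background loss, but cannot correct genetic interactions or replace step 2.
5. Known transmission mutants must be depleted. Parallel pools in wild-type parasites will test for background interactions in blood.
6. Targets already depleted in midguts will be assigned to early imaging. Those depleted only in glands will go to sporozoite imaging, since oocyst DNA can accumulate without sporozoites forming. Unchanged targets will remain unresolved, because the male allele may rescue them.

Clonal knockouts will confirm each assignment before microscopy begins.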